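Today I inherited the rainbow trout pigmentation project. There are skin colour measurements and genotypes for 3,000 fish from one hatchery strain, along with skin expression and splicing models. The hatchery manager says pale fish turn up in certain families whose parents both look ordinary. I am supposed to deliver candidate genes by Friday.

A quick additive analysis could miss the genes behind paleness, since ordinary parents suggest recessive inheritance. I'll add 1/0/0 and 0/0/1 mixed-model scans, choose the smaller P per variant, and flip the 1/0/0 signs. Wherever peaks strengthen, those statistics go unthresholded into S-PrediXcan and colocalization. The dosage weights look incompatible, but they can tag the same haplotype even when carriers show only altered RNA. This is a thinly tested approximation, so I'll demand PP.H4 above 0.8 and examine the remaining genome for inflation.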